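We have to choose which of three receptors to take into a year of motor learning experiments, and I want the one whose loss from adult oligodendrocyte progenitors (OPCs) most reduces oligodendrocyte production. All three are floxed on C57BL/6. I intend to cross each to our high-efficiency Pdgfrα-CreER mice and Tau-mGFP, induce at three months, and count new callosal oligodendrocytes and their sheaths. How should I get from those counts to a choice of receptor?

Your whole ranking would rest on the efficient driver combined with Tau-mGFP, and that combination gives nothing countable. The driver is reported to be OPC-specific with Rosa26-YFP, but with Tau-mGFP it fills the corpus callosum and motor cortex with GFP. Nobody knows why. This is known from a single adult C57BL/6 colony, so test your own stock before committing to three crosses.

First, obtain the less efficient Pdgfrα-CreERT2 transgenic from 2008, which lets you resolve cells and internodes. Check its origin, since the name is easily confused with that of your 2010 BAC line.

Second, pilot the pairing. Stain for GFP and PDGFRα seven days after starting tamoxifen and at your endpoint, including vehicle-treated littermates of the same genotype. Proceed when lineage cells stand apart and vehicle sections are nearly blank.

Third, induce the tracing cohorts with 300 mg/kg tamoxifen by gavage daily for four days. Classify green cells by PDGFRα and morphology, and establish that mutants and controls have matching fractions of labeled OPCs before comparing fates.

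Fourth, measure deletion of each receptor independently of GFP. Expect it in roughly half of OPCs, against about 90% with your present driver, although that guide comes from just one gene. This matters greatly for a ranking, because an important receptor can look dispensable when many OPCs retain it.

Fifth, test each receptor using the efficient driver without Tau-mGFP. Starting seven days after the first tamoxifen dose, supply EdU at 0.2 mg/mL in drinking water for 24 days. Verify that nearly all OPCs are labeled, then compare densities of EdU-positive, CC1-positive cells. This checks production only, so sheath results will still rest on partial deletion.

Drop no candidate on negative tracing alone. Choose the receptor with the largest reduction in production that the EdU counts support.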